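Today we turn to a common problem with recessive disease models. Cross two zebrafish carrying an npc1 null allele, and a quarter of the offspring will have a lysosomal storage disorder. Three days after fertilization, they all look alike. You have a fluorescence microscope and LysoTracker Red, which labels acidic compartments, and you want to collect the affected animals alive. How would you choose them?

If you stain and immediately take the brightest, you will call many normal fish mutants. All of them have lysosomes, all take up dye, and the mutants' initial advantage is small.

Now let the dye leave. Watch the olfactory placodes, the two patches ahead of the eyes. In siblings they fade. In mutants they glow for hours, presumably because the lysosomal compartment is enlarged. You identify a mutant by how long its signal lasts.

So stain at 1 µM for an hour, rinse three times, and then wait two hours with the fish in plain egg water at 28.5°C. Keep them dark throughout. You cannot rinse your way out of that wait. Check that wild types treated identically have faded, allowing fresh water and more time if necessary. Then anesthetize the clutch and collect the quarter or so whose placodes are still bright.

The evidence here is narrow, so genotype both bright and dim fish on your first attempt. And remember that a dim fish may be either a carrier or a wild type.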